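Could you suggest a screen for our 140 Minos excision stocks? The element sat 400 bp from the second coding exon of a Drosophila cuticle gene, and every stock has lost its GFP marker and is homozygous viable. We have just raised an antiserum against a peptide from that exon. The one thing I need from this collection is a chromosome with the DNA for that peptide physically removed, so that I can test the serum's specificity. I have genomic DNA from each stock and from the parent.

Most people would begin with PCR across the insertion site, and here they would be right.

Band size misleads when you want any loss-of-function allele. An element can leave completely, with every exon intact, while a small or distant lesion abolishes detectable protein. With a trusted antibody, you would therefore stain every line first. You, however, need one particular stretch of coding DNA removed, which PCR detects directly, and your serum is still untested.

1. Place primers so that the product spans both the insertion site and the exon. Include parental and wild-type DNA.
2. Keep stocks that give shortened products. Retest blank reactions with wider primers and an unrelated control amplicon, since a deletion may have removed a primer site.
3. Sequence the breakpoints and choose a deletion covering the whole peptide.
4. Stain those homozygotes beside wild-type flies. Specific signal should disappear.

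Set aside stocks with full-length products. Some could carry noncoding alleles, but those would not serve your purpose. Use the wild-type flies as your positive control.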